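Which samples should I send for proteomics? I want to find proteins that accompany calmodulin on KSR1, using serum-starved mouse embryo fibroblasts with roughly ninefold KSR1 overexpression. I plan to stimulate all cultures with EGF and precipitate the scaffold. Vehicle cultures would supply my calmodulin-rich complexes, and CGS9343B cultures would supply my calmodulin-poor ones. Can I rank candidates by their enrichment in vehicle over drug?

After EGF, KSR1 precipitates from these cells contain almost no calmodulin, whereas CGS9343B keeps it at about its resting level. The drug does not change resting binding. Your rich and poor labels are therefore reversed, and your ranking would favor proteins present when calmodulin is gone.

Prepare four groups. Starve for 16 hours in vehicle or 40 μM drug, then collect each with and without 100 ng/ml EGF for 10 minutes. Use 1 mM calcium during lysis and washing, since EGTA destroys the binding you want to follow. Include an IgG control and make at least three independent sets.

Blot an aliquot, normalize calmodulin to recovered KSR1, and define resting vehicle as 1. Stimulated minus resting should be near −1 for vehicle and near 0 for drug. Calculate the same two differences for each protein in the proteomics data.

Send all four groups, and shortlist proteins that fall with EGF in vehicle but hold steady against their own resting control in drug.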